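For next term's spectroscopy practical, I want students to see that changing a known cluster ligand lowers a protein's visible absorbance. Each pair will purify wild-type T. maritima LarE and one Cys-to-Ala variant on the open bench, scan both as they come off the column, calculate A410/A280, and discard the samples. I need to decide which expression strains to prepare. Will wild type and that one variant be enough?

Those two will do. Straight after aerobic purification, LarE missing one of its three cysteine ligands has about half the wild-type A410/A280, which is just the contrast I want the class to see.

When would one substitution let me down? That happens after anaerobic reconstitution, when the variant's absorbance comes close to wild type and it gives substantial activity. It would matter if I needed an inactive control or were judging ligands from reconstituted samples. But these proteins go from column to cuvette to waste, and the ligand is already known. Doubles and a triple would add preparation that the exercise doesn't need.

What I do need is a fair comparison. Wild type loses absorbance in air too, so each pair should run both columns together with the same buffers and scan without delay. I'll specify 100 μM protein for both samples and a buffer blank, then have them divide the variant's ratio by the wild-type ratio.

I'll prepare the two strains and keep the practical as planned.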